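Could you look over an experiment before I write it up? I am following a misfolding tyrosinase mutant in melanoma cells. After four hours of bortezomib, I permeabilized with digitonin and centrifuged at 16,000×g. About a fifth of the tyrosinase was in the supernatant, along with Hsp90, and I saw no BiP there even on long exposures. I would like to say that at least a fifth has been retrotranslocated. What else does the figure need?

Change "at least" first. That fifth is an upper bound on the free tyrosinase you extracted. Small vesicles survive your spin with their cargo inside, and BiP seldom travels in them. They could explain little or nearly all of your band. The supporting evidence is limited, so test your own cells.

1. Repeat the extraction, saving the 16,000×g pellet and a supernatant aliquot.
2. Centrifuge the rest at 100,000×g for 30 minutes at 4°C. This is the decisive addition.
3. Blot all fractions, requiring Hsp90 but no ERGIC-53, BiP or PDI in the cleared liquid.
4. Digest both supernatants with 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100. Tyrosinase that disappears only with detergent was enclosed.
5. Using equal cell equivalents, divide the cleared supernatant signal by the sum of itself and both pellets.

Describe this as soluble cytosolic accumulation under bortezomib, since it excludes aggregates and membrane-bound protein and does not measure normal flux. Reserve "retrotranslocated" until you show prior ER entry, for example signal peptide cleavage.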